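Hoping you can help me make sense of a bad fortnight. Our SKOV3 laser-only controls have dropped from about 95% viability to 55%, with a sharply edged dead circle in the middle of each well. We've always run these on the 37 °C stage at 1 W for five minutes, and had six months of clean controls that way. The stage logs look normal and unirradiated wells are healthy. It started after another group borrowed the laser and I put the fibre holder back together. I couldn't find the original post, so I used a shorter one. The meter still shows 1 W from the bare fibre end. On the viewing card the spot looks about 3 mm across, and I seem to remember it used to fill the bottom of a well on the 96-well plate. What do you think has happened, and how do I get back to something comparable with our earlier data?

The shorter post has almost certainly shrunk your spot, and you're cooking the centre of each well. Light diverges from a bare fibre, so bringing it closer concentrates the same watt. A well is about 6.4 mm across, so you've gone from roughly 3 W/cm² to 14 W/cm², which explains both the sharp dead circle and the unchanged meter reading.

Raise the fibre until the spot just fills the well bottom again. Expect to need a little over twice the present distance from tip to cells. Measure the spot at the height of the cell layer, at low power because viewing cards bloom, and check that the fibre is vertical and centred. The original post, or an old photo of the setup, would help pin down the height. Then confirm 1 W at the plate position.

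Since the old spot size is from memory, run one plate at that height and slightly either side, using your usual five minutes at 37 °C. Include unirradiated wells, laser-only wells and a particle dose that previously gave partial killing. You want controls back near 95% with no central hole on live/dead staining, plus the old level of killing, because an oversized spot would also give clean controls. Matching an old heating curve would strengthen the comparison.

If the circle persists at full spot size, look for a hot centre in the beam. With the laser off, inspect and clean the fibre tip, reseat the connector and check that you got the same fibre back.

Repeat the fortnight's experiments, including treated wells. Turning down the power won't restore comparability, as a 3 mm spot covers only about a fifth of the cells. Once the height is right, lock it with a post collar and cut a spacer for checking it after the next loan.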